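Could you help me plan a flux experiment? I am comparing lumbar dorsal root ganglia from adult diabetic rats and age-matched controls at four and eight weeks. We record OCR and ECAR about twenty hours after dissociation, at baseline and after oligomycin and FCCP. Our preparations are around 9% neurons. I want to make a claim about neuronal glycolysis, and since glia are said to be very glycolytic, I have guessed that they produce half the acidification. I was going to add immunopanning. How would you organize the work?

Test the mixed culture before you pan. Your guess of half may be far too high. In these overnight preparations, non-neuronal cells can contribute minimally to ECAR as well as OCR, probably because the neurons are so much bigger. Panning adds handling and could lose the largest neurons.

1. Remove myelin and debris by spinning through 15% BSA. Resuspend in medium containing 10% serum and cytosine arabinoside, and seed onto uncoated assay plastic.

2. Set up the key control shortly after seeding by washing some sister wells several times with medium. Most neurons lift off, while the other cells grip the plastic. Work out the delay and wash number in a stained pilot, and include diabetic preparations.

3. The next day, run washed and unwashed wells together with the same injections.

4. Fix, stain with NeuN and DAPI, and count within the measured area. A low washed signal is informative only if plenty of non-neuronal cells remain.

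5. From background-corrected rates per well, calculate the non-neuronal share as (washed rate / unwashed rate) × (unwashed non-neuronal count / washed non-neuronal count). Do this for each readout, before and after stimulation. Any neurons left behind will push the estimate upward.

6. If the share is too small to account for the diabetes effect, drop the panning. If it is larger, enrich or present the data as mixed-culture results.

7. Prepare each diabetic rat alongside a control, put them on one plate, and analyze them as a pair. Normalize to total nuclei and confirm similar neuronal proportions at both timepoints. Having a fifth fewer neurons per hundred cells would itself cut the rate by about a fifth.

The evidence behind this expectation is narrow, so quote only shares you measure. Washing may remove satellite glia, and glia may act differently without neurons. Recheck if diabetes activates glia or you extend the culture, and do not assume that bulk ATP, RNA, or protein is neuronal.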